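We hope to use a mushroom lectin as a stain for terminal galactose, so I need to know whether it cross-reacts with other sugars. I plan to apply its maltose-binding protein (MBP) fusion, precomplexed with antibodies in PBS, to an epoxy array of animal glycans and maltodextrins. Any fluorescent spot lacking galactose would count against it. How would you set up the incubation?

Most people would first add 10 mM maltose to occupy MBP. That leaves tag signals on maltotriose and longer maltodextrins, so you could reject a perfectly selective lectin. Bind in 10 mM maltotriose instead and keep competitor in the washes, which clears those signals. Run MBP alone, matched for molarity and detection, with and without maltotriose, and count only cross-reactions present in every replicate and absent from the blocked control. Since maltotriose could hide real glucose or α-glucan binding, judge those spots using MBP-free lectin without competitor.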